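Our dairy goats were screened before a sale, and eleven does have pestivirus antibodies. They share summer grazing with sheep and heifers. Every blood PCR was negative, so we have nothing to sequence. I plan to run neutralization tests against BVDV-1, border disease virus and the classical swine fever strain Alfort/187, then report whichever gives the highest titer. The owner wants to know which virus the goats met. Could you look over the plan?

Add genotype 2 classical swine fever virus (CSFV) before you start. Alfort/187 is genotype 1, which sheep infected with a CSFV-related ovine pestivirus can neutralize less well than border disease virus (BDV), even while neutralizing genotype 2 strongly. Your goats could be mislabeled as BDV cases in the same way.

Titrate each serum to endpoint, in parallel, against Alfort/187, the genotype 2 strains Diepholz and Catalonia01, BVDV-1, BVDV-2 and two BDV strains, one of them local. Include the ovine virus if obtainable.

Keep each species' highest titer and divide the leader by the runner-up. A ratio of at least four, consistent across does, identifies the closest panel member. Report probable BDV only if it also beats genotype 2 CSFV. If genotype 2 leads BDV and BVDV fourfold, suspect a CSFV-related virus and ask the veterinary authority to exclude CSFV itself.

The evidence is thin and comes from sheep, so check your assignment by sequencing any viral RNA from placentas or weak kids next season.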